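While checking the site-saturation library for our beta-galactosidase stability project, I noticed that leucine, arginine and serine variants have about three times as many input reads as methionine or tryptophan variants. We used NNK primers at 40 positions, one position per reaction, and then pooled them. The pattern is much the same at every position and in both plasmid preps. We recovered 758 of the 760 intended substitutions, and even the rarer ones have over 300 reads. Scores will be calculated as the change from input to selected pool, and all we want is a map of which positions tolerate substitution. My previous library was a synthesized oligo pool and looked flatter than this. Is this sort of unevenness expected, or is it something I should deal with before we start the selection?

This is expected, and you can go ahead with the selection. NNK has 32 codons, with three each for leucine, arginine and serine but only one each for methionine and tryptophan, so a threefold difference is just what the design predicts. Your oligo pool probably looked flatter because it specified one codon per amino acid.

Scoring each variant against its own input cancels the starting differences, and 300 reads gives only about 6% counting error on the input. With 758 of 760 substitutions, you have excellent coverage for a tolerance map.

A few things will help when you run and score it:

- Keep at least 100 cells per rare variant through every bottleneck. A few hundred thousand cells per replicate will do that comfortably.
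- Run two or three independent selections and sequence them to about the same depth as the input.
- Calculate log enrichment relative to wild type, adding 0.5 to the counts, and mark the two absent substitutions as missing data.
- Summarise each position by the mean or median of its amino acid scores, so that the three-codon residues get no extra weight.

NNK also gives you built-in controls. The TAG stops set the baseline for dead enzyme, provided your strain is not an amber suppressor, and synonymous wild-type codons show how much neutral scores scatter.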